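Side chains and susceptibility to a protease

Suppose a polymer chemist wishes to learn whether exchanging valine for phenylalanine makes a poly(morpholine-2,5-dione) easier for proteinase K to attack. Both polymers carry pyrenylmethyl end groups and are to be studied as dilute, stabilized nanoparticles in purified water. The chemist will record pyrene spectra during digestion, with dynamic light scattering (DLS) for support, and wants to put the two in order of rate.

The data come from exciting pyrene at 339 nm and repeatedly dividing its emission at 387 nm by that at 376 nm. This ratio falls when free pyrene escapes a micelle. In these particles, however, it begins at a water-like 0.6 and rises by about 0.06 to 0.08, with proteinase K producing a crest and a partial decline.

Verify the direction on the phenylalanine particles, using triplicates with and without 2 mM NaOH, examined by fluorescence and DLS before and after 24 hours at 37 °C. Then follow each enzyme digest at 37 °C through its crest and note the time. The crest does not mark full breakdown, for about a third of the DLS count rate persists.

Why does the ratio rise? The answer is not known. The label may begin in polar surroundings and move to less polar ones, or severed fragments may have a different intrinsic ratio. The ranking holds under either explanation.

When only the hydrolysed samples rise and lose count rate, conclude that the earlier-cresting polymer degrades faster. When that check fails, use DLS.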